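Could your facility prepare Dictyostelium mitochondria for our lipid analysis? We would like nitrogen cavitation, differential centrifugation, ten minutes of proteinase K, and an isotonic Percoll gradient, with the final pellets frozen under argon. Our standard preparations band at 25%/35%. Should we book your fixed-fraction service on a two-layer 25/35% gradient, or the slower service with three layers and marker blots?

The choice turns on the digestion, because you would be relying on a density established for particles whose surfaces had been left alone. Isolated particles often travel with other material, and band at the average density of the assembly. Severing the links may move them even though they themselves have hardly changed.

In Acanthamoeba, brief proteinase K treatment takes intact mitochondria from 25%/35% to 35%/50%, probably by detaching light membranes of other organelles. That evidence is narrow, and your organism may shift less or not at all. If it does shift, though, the mitochondria would pass through the bottom layer of the simpler gradient. We could send you a fraction rich in other membranes, whose lipids you would report as mitochondrial.

Please book the three-layer service, and send enough cells for an undigested control. We will pour 2 mL of 50%, 2 mL of 35% and 4 mL of 25% Percoll, and spin both samples at about 42,000 g for an hour in the cold. Both interfaces will be kept and blotted for mitochondrial and contaminant markers. Since depth alone establishes neither purity or damage, we will also test protease protection, and use those results to choose your fraction.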